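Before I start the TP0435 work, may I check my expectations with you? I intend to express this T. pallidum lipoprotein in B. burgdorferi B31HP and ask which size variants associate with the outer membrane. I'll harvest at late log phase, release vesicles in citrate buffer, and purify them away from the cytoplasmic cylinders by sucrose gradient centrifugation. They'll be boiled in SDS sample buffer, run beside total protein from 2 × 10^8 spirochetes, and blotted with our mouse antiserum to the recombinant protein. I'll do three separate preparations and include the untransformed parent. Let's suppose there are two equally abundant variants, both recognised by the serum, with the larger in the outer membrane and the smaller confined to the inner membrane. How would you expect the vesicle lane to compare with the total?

Acidic citrate releases the Borrelia outer membrane as vesicles while leaving the inner membrane with the protoplasmic cylinders. The vesicles are much less dense, so the gradient separates the two well. Boiling in SDS then lets you compare the variants by size.

Could inner membrane carry over and bring the smaller variant with it? A little might, from broken cylinders. But the variants start equally abundant, so erasing the contrast would require recovering inner membrane about as efficiently as outer membrane. That would be a failed gradient, and ordinary carryover of a few percent would give only a faint band.

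I'd therefore expect two bands of similar intensity in the total lane, and a vesicle lane dominated by the larger one, with the smaller absent or weak. The untransformed parent should show neither. Absolute intensity will depend on vesicle yield and loading, so compare the ratio of the two bands within each lane. It should shift strongly toward the larger variant in all three preparations.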